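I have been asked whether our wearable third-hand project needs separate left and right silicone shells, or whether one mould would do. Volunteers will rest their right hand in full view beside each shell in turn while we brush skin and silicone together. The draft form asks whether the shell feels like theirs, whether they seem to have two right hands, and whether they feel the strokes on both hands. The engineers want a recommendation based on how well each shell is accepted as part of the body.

A quick average of those answers could tell the engineers that one mould will do when it will not. With the real hand showing, people can feel strokes on both hands about equally with either shell, even though the left shell feels less like theirs. Including touch could shrink the effect enough to halve my chance of detecting it.

So I will base the recommendation on ownership alone. For each volunteer, I will subtract the left-shell rating from the right-shell rating, then calculate t = mean difference/(SD of differences/√n), with n − 1 degrees of freedom. The question about the shell feeling like theirs should lead, because anyone could reject "two right hands" just by noticing the thumb. That item and touch will each get their own row in my report.

How many volunteers do I need? About 25 gives 80% power if the mean difference is around 0.6 of the SD of the differences. I should pilot our shells to refine that.

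The evidence that touch survives a change of side is thin, so I will inspect its difference and confidence interval too. If touch stays high, I must explain that this does not show acceptance of the shell.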